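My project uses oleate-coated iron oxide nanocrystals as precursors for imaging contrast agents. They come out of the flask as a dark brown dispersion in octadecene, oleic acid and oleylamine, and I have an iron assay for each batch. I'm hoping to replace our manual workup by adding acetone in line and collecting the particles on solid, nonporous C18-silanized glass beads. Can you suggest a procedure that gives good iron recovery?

Acetone will probably give aggregates that adhere poorly. Use methanol for loading, so that undissolved oil can anchor the particles to the glass. Extending this from quantum dots to iron oxide is plausible but unproven, so first shake crude, beads and methanol, and look for brown beads beneath clear liquid.

If they appear, load a methanol-conditioned bed with crude plus methanol. Rinse with about two clearance volumes of methanol, one being the volume that removes 99.5% of a dye pulse. Save ethanol, the more powerful extractant, for a final half volume. Recover with hexane and assay the iron.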